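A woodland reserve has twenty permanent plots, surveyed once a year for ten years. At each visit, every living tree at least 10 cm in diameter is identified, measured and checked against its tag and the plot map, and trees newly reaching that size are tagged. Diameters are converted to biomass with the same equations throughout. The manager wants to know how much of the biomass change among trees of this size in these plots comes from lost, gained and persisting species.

Start with how a species comes to be missing from a record. When a survey catches only a fraction of the individuals present, a scarce species can appear one year and be missed the next. Losses and gains then arise without any real change. Such data need a baseline, made by randomly halving each sample and partitioning one half against the other.

Here, every qualifying tree is checked against a tag and a map. The record is a complete census of the population in question, so species do not drop out through the luck of the catch. The ordinary partition of the full records is right.

1. For each plot and year, sum tree biomass by species. Call the earlier value for a species x and the later value y, using zero for absence. The total change is Σy − Σx.

2. Sort the species into those present only earlier, those present only later and those present both times. Each belongs to exactly one group.

3. In the first group y is zero, so the loss component is −Σx over those species.

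4. In the second group x is zero, so the gain component is Σy over those species.

5. The persisting component is Σ(y − x) over the third group. Because the groups cover every species once, the three components must add up to the total change. Check that they do.

6. Divide by plot area and report the components for each plot, comparing the first census with each later one.

Halving these records would create absences that the fieldwork never produced. Diameter measurements and biomass equations still carry error, but splitting the trees into groups would not estimate it. Finally, a lost species is one with no living tree of at least 10 cm left in that plot. It may survive there as saplings or grow elsewhere in the reserve.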